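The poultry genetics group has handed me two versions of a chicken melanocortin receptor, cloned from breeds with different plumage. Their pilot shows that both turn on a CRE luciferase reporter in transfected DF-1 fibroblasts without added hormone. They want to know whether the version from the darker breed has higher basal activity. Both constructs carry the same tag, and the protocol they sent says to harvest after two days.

Both receptors are active already, so I am measuring a difference in degree, and the reporter needs room to rise. Two days of overexpression could take both to the most these cells can produce. Even by 24 hours, a receptor with a third of the activity might have drawn level. My instinct is to allow plenty of time for trafficking and second messengers, but indirect signaling alone is no reason to wait.

First, I'll set up 24-well plates with 100 ng receptor plasmid and 100 ng reporter per well, plus neutral plasmid controls and spare wells for protein. I'll add the mix at eight in the morning and lyse at five. If I only get one run, this 9-hour plate is the one to do.

Second, if there are enough cells, I'll make a 24-hour plate with about 6, 12, 25, 50 and 100 ng receptor, extending upward if it hasn't leveled off. Reporter stays fixed, and neutral plasmid keeps total DNA equal. Simply halving the dose might leave me at the ceiling.

Third, I'll divide each signal by the control harvested alongside it, then divide the dark breed's induction by the light breed's. Each dose and time gets its own ratio, with no averaging across them.

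Fourth, I'll pick conditions where both receptors clearly beat the control and still respond to more DNA or time. If the early plate is barely above background, I'll go a little later. If the curves are flat and merged, I'll go earlier or lower. The support for 9 hours is slim and comes from other cells, so this check matters here.

Fifth, I'll blot for the tag at that same time and dose. With equal protein, a gap that shows early and at low doses, then closes at high doses, would support greater potency. A tie on the plateau would settle nothing. Every ratio I send back will state its time and dose.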